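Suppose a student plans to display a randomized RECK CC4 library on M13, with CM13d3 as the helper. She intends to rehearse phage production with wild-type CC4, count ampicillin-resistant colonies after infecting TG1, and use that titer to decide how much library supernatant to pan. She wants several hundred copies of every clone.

**What is wrong with the customary superinfection of F-positive cells?** With CM13d3, it yields several logs fewer particles from a CC4 library than from wild type, so her rehearsal would greatly overstate coverage.

**How should she produce the library?** She should electroporate its plasmids into DH5alpha that already holds CM13d3, obtaining three transformants per clone. This brings back parent-like yields.

**Which number sets her panning volume?** The library's own titer does. She should multiply the number of clones by the copies wanted, divide by that titer, and pan that volume.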